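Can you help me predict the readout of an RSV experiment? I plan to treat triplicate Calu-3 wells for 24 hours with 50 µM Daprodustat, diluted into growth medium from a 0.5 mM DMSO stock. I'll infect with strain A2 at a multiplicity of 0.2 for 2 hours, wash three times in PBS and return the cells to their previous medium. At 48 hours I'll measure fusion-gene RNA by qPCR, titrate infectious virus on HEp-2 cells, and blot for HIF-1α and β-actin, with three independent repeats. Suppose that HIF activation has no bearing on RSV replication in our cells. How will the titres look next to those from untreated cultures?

Getting 50 µM from a 0.5 mM stock is a tenfold dilution, so your medium will contain 10% DMSO. Cultures usually tolerate roughly 0.1–0.5%. Could Calu-3 cells withstand that much? Briefly, perhaps, but they get 24 hours before infection and about two more days when you return them to the same medium. I would expect severe damage, with substantial death and detachment.

Your treated titres should therefore be far below the untreated ones, possibly near the detection limit, even though HIF has no bearing on replication. Damaged cells make little virus. Fusion-gene RNA will probably fall too, and any HIF-1α band could make this toxicity look like a HIF-driven antiviral effect. Weak β-actin or low RNA recovery would be clues, although equal protein loading can hide cell loss. Three repeats will simply reproduce the artefact.

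Make a 50 mM stock and dilute it 1:1,000, include a matched 0.1% DMSO control, and measure viability in parallel. With healthy cells, your assumption predicts similar titres in treated and control wells.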